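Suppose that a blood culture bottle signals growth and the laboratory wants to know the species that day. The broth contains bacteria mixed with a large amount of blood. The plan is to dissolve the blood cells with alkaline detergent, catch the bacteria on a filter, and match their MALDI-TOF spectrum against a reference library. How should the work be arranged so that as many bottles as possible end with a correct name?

Start from what a match requires. The bacteria must stay intact during lysis, since a filter retains cells but passes most released protein. Enough cells must reach the target, and they must give up their proteins there. Finally, the library must contain the species. A blank result does not say which requirement failed.

These requirements are not met equally by all species. With two minutes of Brij 97/CAPS at pH 11.7 and filtration, most bacteria are identified. *Cutibacterium acnes* is missed, even with formic acid, and *Neisseria meningitidis* is often missed in seeded bottles. A high overall success rate therefore hides failures concentrated in particular organisms.

Both species are identified from colonies, which rules out a library gap. The remaining possibilities are that the buffer lyses them, that too few cells arrive, or that intact *C. acnes* resists extraction on the target. Which applies is unsettled. Milder lysis addresses only the first, whereas colonies bypass the whole preparation. Because colonies take time, they should be started before any failure is seen.

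The procedure follows from this:

1. Subculture untreated broth from every positive bottle as direct processing begins. Include anaerobic plates for *C. acnes*, and handle suspected meningococci in a biosafety cabinet.
2. Run the direct preparation, report its identifications, and record blanks as unresolved.
3. Read colonies from unresolved bottles on the same instrument and library. This settles most failures at a cost of 18–48 hours, and sometimes longer for *C. acnes*.

Results differ between laboratories, and neither success nor failure can be assumed for another buffer or platform. When setting up, seed a few bottles containing blood with each of the two species and compare direct with colony identification. Expect the colonies to be named correctly. Assign any species that only colonies identify to the colony route, and continue plating every positive bottle.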